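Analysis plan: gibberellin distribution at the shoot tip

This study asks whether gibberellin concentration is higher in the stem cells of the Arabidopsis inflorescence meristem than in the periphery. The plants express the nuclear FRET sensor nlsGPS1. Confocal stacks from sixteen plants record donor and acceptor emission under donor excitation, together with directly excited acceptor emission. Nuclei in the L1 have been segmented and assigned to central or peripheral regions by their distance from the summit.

These data arise when gibberellin binding changes the conformation of a single protein carrying both fluorophores, increasing energy transfer between them. A higher acceptor/donor emission ratio indicates more hormone.

Central readings can mislead with degradation sensors built on pRPS5a-driven VENUS-2A-TagBFP, whose ratio falls at the meristem center even without a degron. Those sensors require a baseline from a nondegradable line. Our readout involves neither degradation nor a separate reference protein, so that baseline does not apply, and we will use standard FRET analysis.

We will subtract background, exclude saturated or very dim nuclei, and divide acceptor emission by donor emission, both under donor excitation. For each plant, we will divide the central median by the peripheral median. We will report the mean of these values with a 95% confidence interval obtained by resampling plants.

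Subject to routine FRET checks for bleed-through and binding-dependent response, an interval entirely above one will be read as higher central gibberellin concentration. We will make no claim about downstream signaling.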